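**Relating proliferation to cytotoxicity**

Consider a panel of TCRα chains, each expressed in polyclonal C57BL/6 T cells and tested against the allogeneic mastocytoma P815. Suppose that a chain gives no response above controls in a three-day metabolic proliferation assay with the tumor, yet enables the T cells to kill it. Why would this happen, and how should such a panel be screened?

In this system, about half of all killing chains fail the tumor proliferation assay, although they pass against splenocytes of the same MHC haplotype. The reason is unsettled. The tumor may supply too little costimulation or too few peptides, or signal lost from killed tumor cells may conceal T cell growth. Neither idea has been tested.

Screen against P815 and H-2d splenocytes in parallel, because each can miss a killer. Advance any chain that significantly exceeds its controls with either stimulator, and make the final selection with a killing assay.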